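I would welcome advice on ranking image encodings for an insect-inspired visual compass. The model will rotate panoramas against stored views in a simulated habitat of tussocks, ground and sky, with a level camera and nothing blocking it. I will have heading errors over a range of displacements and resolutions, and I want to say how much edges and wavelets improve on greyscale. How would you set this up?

Run greyscale twice, once untouched and once with every sky pixel set to zero in both the stored and current views. Untouched greyscale comes about last in scenes like yours, whereas the zeroed version keeps pace with Canny edges and outdoes wavelets at 1°/px. Measuring improvement from the untouched version alone would give feature extraction credit for a gain available from pixels.

Score each encoding by the sideways displacement at which 10% of locations err by over 22.5°. Publish both greyscale scores, and measure every claimed improvement from the higher one, holding resolution and conditions fixed.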